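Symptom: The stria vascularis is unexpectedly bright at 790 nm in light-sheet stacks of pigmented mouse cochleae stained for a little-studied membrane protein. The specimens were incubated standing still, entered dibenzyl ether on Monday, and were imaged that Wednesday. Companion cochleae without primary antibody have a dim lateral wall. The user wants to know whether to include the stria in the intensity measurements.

Include the stria and measure it with your usual background correction. Strial brightness becomes suspect when cochleae have spent more than one to two weeks in dibenzyl ether, because the tissue then acquires its own fluorescence at 647 and particularly 790 nm, which can overwhelm antibody signal even while the dye remains intact. These specimens had only two days in the solvent, comfortably inside the first week, and the dim controls agree that storage has not caused the brightness. There is no reason to repeat the clearing or change the medium. Apply your normal antibody validation.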